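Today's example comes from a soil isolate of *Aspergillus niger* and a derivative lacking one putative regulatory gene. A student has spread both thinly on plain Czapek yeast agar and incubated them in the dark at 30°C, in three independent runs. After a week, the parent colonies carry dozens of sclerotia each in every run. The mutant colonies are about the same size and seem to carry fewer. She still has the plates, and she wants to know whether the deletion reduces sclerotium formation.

Count the sclerotia on the plates she already has, and compare mutant with parent in the usual way.

There is a situation in which ordinary plates would let her down. The common laboratory strain makes essentially no sclerotia on them, so a mutant that has lost the ability looks identical to its parent. In that case you set up separate plates of malt extract agar with 1% Triton X-100, spread 25–100 conidia on each, and score after six days at 30°C. You avoid minimal and complete media, where that induction fails.

But look at her parent. It produces dozens per colony on plain agar, run after run. A reduction has plenty of room to show, and adding detergent would only introduce another influence on growth and development.

So here is what she does. First, she checks that the two strains in each run shared a medium batch and were of the same age and similar colony density. Second, she has someone code the plates so that she scores without knowing the strain. Third, she counts sclerotia on well-separated colonies under a stereomicroscope, taking care over the margins. Fourth, she divides each plate's total by the number of colonies scored, and notes what fraction bore any. Fifth, she measures colony diameters to confirm her impression that growth is similar, since a smaller colony might carry fewer simply because of its size.

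Sixth, she averages the plates for each strain and takes the difference within each run. Her independent replicates are the three runs, so she reports those differences and their spread. Finally, she returns the plates to the incubator and counts again on day 14, in case the mutant is merely late.

If the shortfall persists, she can report reduced sclerotium formation on Czapek yeast agar. Restoring the gene and recovering the parental count would confirm that the deletion is responsible.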